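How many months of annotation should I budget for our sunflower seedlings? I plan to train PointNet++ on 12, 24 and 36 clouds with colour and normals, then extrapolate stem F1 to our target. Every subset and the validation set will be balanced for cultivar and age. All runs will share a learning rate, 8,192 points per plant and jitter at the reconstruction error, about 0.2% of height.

Unrepresentative subsets often spoil such curves, but your balancing deals with the main risk. However, you are pricing new data while barely varying the data you have. A model given few, nearly unchanging examples probably stores their particulars, so a weakness in training can pass for a shortage of examples.

If yours stores sunflower coordinates, the curve will sit too low, and you may budget months for accuracy that a setting could supply.

In young tomato with the same inputs, realistic jitter buys almost nothing, but noise of 4-11% of height, enough to dissolve the organs visually, can buy roughly 15 points of stem F1. Check whether sunflower behaves likewise before extrapolating. Scale the 36 plants to unit height, compute normals, and then compare unclipped Gaussian jitter at σ = 0, 0.02, 0.04, 0.08 and 0.12, renewed on training coordinates at every load. Use several seeds, extending the range until validation stem F1 levels out. Since the benefit may shrink with more plants, repeat this at each subset size and budget from the tuned curve.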